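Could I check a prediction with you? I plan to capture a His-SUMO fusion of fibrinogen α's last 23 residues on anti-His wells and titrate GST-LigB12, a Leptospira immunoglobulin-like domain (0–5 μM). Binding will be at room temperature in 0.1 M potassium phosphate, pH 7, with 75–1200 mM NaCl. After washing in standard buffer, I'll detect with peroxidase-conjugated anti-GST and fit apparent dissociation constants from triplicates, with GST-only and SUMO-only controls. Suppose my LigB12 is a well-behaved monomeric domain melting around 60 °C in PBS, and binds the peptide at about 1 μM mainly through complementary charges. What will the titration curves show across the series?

Let me start with the ionic strength. The phosphate contributes roughly 0.2 M, so your series runs from about 0.3 to 1.4 M. Attraction between complementary charges will be partly screened at the outset and increasingly so as you add NaCl.

Could the salt also unfold LigB12 and mimic that effect? It would have to erase a margin of more than 35 °C between the assay and the melting temperature. But pH 7 is close to that of PBS, phosphate tends to stabilise proteins, and NaCl at these concentrations is usually neutral or stabilising. The domain should stay folded, so changes will reflect the interface. Every well then gets the same wash and detection buffers, making the signals comparable.

I therefore expect the tightest binding at 75 mM NaCl, with an apparent dissociation constant around the micromolar mark, and low signals from both controls. As salt rises, the curves will shift right and give less signal at each concentration. At the highest salt they will probably be shallow and unsaturated at 5 μM, giving only lower limits for the dissociation constant.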